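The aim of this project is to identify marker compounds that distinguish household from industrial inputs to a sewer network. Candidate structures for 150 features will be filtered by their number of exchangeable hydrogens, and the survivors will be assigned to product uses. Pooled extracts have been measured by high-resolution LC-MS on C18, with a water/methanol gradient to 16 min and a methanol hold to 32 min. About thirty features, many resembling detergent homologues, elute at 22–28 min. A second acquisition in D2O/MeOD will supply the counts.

The source assignments depend on pairing the late features correctly. In deuterated eluents, surfactants with a polar head and a long apolar tail can move forward from the methanol hold by as much as about 10 min. A single tight retention tolerance would drop or mispair them, removing likely detergent markers from the comparison.

**Classification.** Each feature will be tagged by probable structure and by elution in the gradient or the hold.

**Windows.** Gradient features will start with ±0.4 min. All hold features will be acquired and matched from 14 min to beyond their original times, since not all will shift. The search will begin at 16–19 min, where displaced surfactants are expected as sharper, closely spaced peaks.

**Precursors.** For a candidate with n hydrogens on O, N or S, the expected increase over the normal ion is (n+1) × 1.00628 for [M+D]⁺ and (n−1) × 1.00628 for [M−D]⁻. These masses will go on inclusion lists, because signals roughly halve on average. Isolation will be about 1 m/z, and assignments will be checked against carbon-13 peaks, which fall 0.0029 Da below a single deuterium shift.

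**Calibration.** Support for the large shift is limited to one laboratory and column type, mostly with anionic surfactants. We will establish its direction and size here by running standards, including late surfactants, in both eluents. A plot of deuterated against normal retention will be used to narrow the windows for each region separately.

**Confirmation.** Pairs must agree in accurate mass, fragments and movement within their homologous series. Counts will be taken from precursors, as fragments may acquire deuterium in the collision cell.

**Missing features.** Earlier full scans will be searched before any extension of the run. Features still unpaired will keep all their candidates, because weak negative ions can vanish. Only confirmed counts will be used to eliminate structures before source assignment.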